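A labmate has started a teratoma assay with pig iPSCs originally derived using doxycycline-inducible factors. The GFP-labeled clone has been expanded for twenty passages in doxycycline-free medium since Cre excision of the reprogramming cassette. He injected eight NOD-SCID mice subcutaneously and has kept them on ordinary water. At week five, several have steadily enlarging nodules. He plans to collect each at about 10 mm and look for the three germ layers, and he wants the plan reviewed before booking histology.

Go ahead with the ordinary assay as he has planned it. Doxycycline scheduling matters when cells still need induced reprogramming factors to self-renew. Their grafts can shrink quickly once the drug is removed, which is why they are grown to size on it and collected after a brief withdrawal. This clone has had its cassette excised and has renewed itself for twenty passages without induction. It has no such support to lose, and medicated water would add nothing.

He should keep measuring the nodules and checking the animals, then harvest at the planned size, or earlier if a humane endpoint requires it. Mice without nodules should be followed to the approved end date. After fixation, he should section several levels of each mass and look for ectodermal, mesodermal and endodermal derivatives. Staining for βIII-tubulin, smooth muscle actin and SOX17 will help where morphology is unclear, and GFP overlap will distinguish pig cells from host tissue. If all three layers are donor-derived, he can report a positive teratoma assay in the usual way.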